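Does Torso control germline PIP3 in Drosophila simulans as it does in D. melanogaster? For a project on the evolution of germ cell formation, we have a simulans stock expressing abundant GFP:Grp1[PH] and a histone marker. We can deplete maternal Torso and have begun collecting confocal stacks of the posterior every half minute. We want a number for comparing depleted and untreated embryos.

Begin with the sources of polar fluorescence: free sensor, PIP3-bound sensor and sensor held by anything else. In melanogaster, the total can stay high and spread without Torso, perhaps because the probe binds other lipids when PIP3 is scarce. Polar brightness could thus falsely suggest that simulans has evolved independence from Torso.

Rim and cytoplasmic intensities both scale roughly with expression, so divide one by the other within each bud. Segment in three dimensions, taking dilated minus eroded bud as rim and eroded bud minus nucleus as cytoplasm. Keep rim pixels above 105% of mean perinuclear cytoplasm, divide the raw means, and average buds per embryo.

Because GCL already removes much of the buds' Torso, the remaining difference is easily missed. In melanogaster, expect it at cycle 10 metaphase but not necessarily 150 seconds sooner. Therefore, align on that metaphase and plot the preceding 300 seconds.

That timing is thinly supported and may not transfer. Choose your test time in a separate simulans pilot, then compare fresh embryos by Mann–Whitney test. Check geometry with a membrane marker, and treat ratios as relative.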